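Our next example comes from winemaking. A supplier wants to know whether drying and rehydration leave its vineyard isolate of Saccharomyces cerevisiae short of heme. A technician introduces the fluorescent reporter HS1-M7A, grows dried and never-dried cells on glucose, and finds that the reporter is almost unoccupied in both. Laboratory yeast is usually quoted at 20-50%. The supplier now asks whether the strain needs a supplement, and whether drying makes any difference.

Yeast with functional Hap1 normally keeps free heme low enough to leave M7A nearly empty. That quoted range comes from HAP1-defective laboratory strains, so these readings establish neither deficiency nor harmless drying. Check the isolate's HAP1 genotype. If it is functional, try high-affinity HS1, roughly 70% loaded in W303, although a wine strain needs its own pilot. Calibrate both sensors with heme-depleted and permeabilized, hemin-saturated cells, calculating occupancy from the eGFP/mKATE2 ratio R as (R − R_empty)/(R_full − R_empty). Then test drying with whichever sensor has clear room to fall beyond noise.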